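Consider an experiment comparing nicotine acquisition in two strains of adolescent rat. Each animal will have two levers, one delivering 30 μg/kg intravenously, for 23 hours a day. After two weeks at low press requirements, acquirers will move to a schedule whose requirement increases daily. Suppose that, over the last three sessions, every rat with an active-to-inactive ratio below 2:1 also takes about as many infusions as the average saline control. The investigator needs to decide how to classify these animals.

These animals should be scored as non-acquirers. The reason lies in their intake.

A failed lever test needs further attention when the animal is nevertheless taking substantial drug. Some adolescent rats self-administer considerable nicotine without a reliable preference at one or two presses per infusion, then discriminate as the requirement increases. Removing them early can shape a strain comparison, so rats that fail on discrimination alone are worth carrying through escalation and reporting in a second count.

No animal here fits that description. Every rat that misses the ratio also takes only saline-level amounts, and so none would advance even under the more inclusive rule. Both rules select the same animals.

The standard procedure therefore applies. Over the latest three consecutive sessions, require an average active-to-inactive ratio of at least 2:1 and mean infusions above the upper 95% confidence limit of the saline control mean for those sessions. Report one acquisition percentage per strain, together with intake for all animals, and advance the rats that meet both conditions.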